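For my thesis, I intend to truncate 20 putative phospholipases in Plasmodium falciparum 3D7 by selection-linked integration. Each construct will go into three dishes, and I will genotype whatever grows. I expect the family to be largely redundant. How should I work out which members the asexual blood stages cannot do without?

Dishes without integrants have two sources: essential genes, and the very roughly one in six dispensable phospholipases that resist this technique, even on repetition. Suppose two of your genes are essential. The other eighteen add about three failures, so most of your five failures would be dispensable.

Failure therefore earns only the label "undetermined". Take those genes into conditional DiCre knockout, confirm excision by PCR and protein loss where detectable, and follow four cycles beside uninduced controls. Call a gene essential only if verified inactivation stops proliferation.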